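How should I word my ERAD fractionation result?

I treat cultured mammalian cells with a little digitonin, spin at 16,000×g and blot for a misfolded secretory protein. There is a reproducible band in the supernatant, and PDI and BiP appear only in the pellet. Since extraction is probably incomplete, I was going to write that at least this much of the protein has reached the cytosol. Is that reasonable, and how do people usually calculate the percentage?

Small vesicles and membrane fragments do not pellet at 16,000×g, so their contents end up in the same tube as the cytosol. PDI and BiP mostly stay behind in the ER, which makes them good reporters of rupture and poor reporters of these carriers. Your "at least" should therefore be "at most", and it should refer to the free protein you extracted. Incomplete extraction does not give you a minimum when some of the band may be enclosed.

To get a real estimate, incubate about two million cells in 100 µl of isotonic buffer with 0.01% digitonin for 10 minutes on ice, adjusting the dose for your line. Do your usual spin for 10 minutes at 4°C, saving the pellet and a sample of the liquid. Then comes the step that matters most: centrifuge the rest at 100,000×g for 30 minutes at 4°C.

Run every fraction on a blot. You want Hsp90 in the last supernatant, with no PDI, BiP or ERGIC-53, the last of which tracks vesicles.

Next, ask whether the protein in each supernatant is exposed. Try 0.3 mg/ml trypsin for an hour at 4°C without detergent, which destroys free protein and spares cargo. A parallel tube with Triton X-100 confirms digestibility. Immunodepletion without detergent, controlled with an irrelevant antibody, is an independent check.

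Using equal cell equivalents, your percentage is 100 × final supernatant / (final supernatant + both pellets).

The correction can be slight or can erase the band. Evidence for its size is limited and qualitative, so test your own substrate. The pellets may also hide aggregated or surface-bound cytosolic protein, which protease protection and flotation help distinguish. If you used a proteasome inhibitor, call the result accumulation. To call it retrotranslocation, show prior ER entry, for example by signal peptide cleavage.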